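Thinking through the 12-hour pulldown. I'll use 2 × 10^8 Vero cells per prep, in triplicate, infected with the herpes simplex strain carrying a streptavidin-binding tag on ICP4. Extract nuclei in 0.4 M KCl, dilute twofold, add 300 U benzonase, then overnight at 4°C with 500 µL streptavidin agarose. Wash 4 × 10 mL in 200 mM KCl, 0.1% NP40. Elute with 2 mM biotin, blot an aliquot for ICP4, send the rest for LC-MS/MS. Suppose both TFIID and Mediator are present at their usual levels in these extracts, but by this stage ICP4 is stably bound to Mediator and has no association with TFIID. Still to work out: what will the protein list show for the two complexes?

If your ICP4 blot looked good but the list wrongly implicated TFIID, the fault would lie in what else survived the washes, which that blot cannot see. TFIID and Mediator could stick directly to your fairly large bed of agarose. To look like a partner, though, TFIID would have to survive 40 mL of salt and detergent, then come off in quantity with biotin. Biotin selectively releases the tag and leaves most adsorbed protein behind, so I would expect stray peptides at most. A parallel infection with untagged virus would measure that background.

The other unseen route is DNA bridging, since both ICP4 and TFIID bind DNA. Benzonase is slowed by cold and 200 mM KCl, and it needs magnesium. However, salt extraction leaves most chromatin in the pellet, and 300 U overnight is generous for the remainder, given 1 to 2 mM free magnesium. Enough intact bridges to recover substantial TFIID are unlikely.

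You should see abundant ICP4 and many Mediator subunits from the head, middle and tail modules across the three preps, although some small subunits may be missed. A stable interaction should tolerate these conditions. TBP and the TAFs of TFIID should be absent or at trace background levels, because their presence in the extract gives them no means of enrichment on the beads.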